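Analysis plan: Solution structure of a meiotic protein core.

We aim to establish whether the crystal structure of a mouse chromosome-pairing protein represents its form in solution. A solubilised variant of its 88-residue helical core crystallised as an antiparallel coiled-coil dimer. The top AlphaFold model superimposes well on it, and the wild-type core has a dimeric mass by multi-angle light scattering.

Acceptance will depend on shape, because two hairpins would also have this mass, and crystallisation and AlphaFold can choose the same incorrect packing. We will measure the wild-type dimer by size-exclusion-coupled small-angle X-ray scattering, taking length from the endpoint of the distance distribution. Cross-sectional radius follows from ln[qI(q)] = constant − q²Rc²/2, fitted where linear with qRc under 1.3. The extended model requires roughly 130 Å and a radius of 8–9 Å. Half that length with a radius of 10–14 Å will instead favour chains doubled back into a four-helix bundle.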